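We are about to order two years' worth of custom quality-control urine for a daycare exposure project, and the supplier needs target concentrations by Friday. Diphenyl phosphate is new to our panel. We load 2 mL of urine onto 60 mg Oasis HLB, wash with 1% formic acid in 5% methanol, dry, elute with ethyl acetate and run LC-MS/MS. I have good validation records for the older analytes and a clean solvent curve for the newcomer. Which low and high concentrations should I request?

Hold the order until you have compared sorbents. With an acidic wash and ethyl acetate, HLB can lose around nine tenths of certain acidic or phenolic compounds while the others look fine, and diphenyl phosphate is prone to poor recovery. A low control chosen from your solvent curve could be undetectable. Bond Elut Plexa can do far better for such compounds, yet far worse for some polar neutrals. The evidence is narrow and does not cover methanolic or basic eluents, so check as follows.

1. Run the entire panel in pooled urine on both HLB and Plexa. For each, prepare blanks, three aliquots spiked before extraction and three spiked afterwards. This step matters most.

2. Calculate percent recovery as 100 × area of the earlier spike / area of the later spike. Your pool probably contains diphenyl phosphate already, so spike its labeled analog. Suspect interference if a value is far above 100%.

3. Trace anything missing. Analyze the load effluent, the wash and a second elution with methanol or ammoniated methanol. Analyte in the first two was poorly retained, while analyte in the last was incompletely eluted.

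4. Address a large loss by switching sorbent or testing another eluent. A more concentrated control would do nothing for the children's samples. If nothing suits every compound, favor those needing the most sensitivity and give the poorly recovered ones their own labeled standards.

5. Increase the methanol in the wash by five percentage points at a time, stopping before any analyte drops. Watch weak bases closely.

6. Confirm precision at low concentration. In both dilute and concentrated urines, measure the matrix factor, which is post-extraction spike area / solvent standard area. Suppression can remove most of the signal even when recovery is complete.

Now multiply fractional recovery by matrix factor, and divide your solvent-based low target by that product. Order that level if it is low enough to represent the children's samples, and put the high control near the top of your verified range.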